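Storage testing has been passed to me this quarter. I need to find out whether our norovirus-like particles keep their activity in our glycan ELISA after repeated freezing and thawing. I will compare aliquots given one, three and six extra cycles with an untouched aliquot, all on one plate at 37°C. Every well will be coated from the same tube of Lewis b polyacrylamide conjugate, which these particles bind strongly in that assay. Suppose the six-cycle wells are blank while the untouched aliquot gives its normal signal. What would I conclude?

I would conclude that six cycles ruin the particles for this assay.

Blank glycan wells do make me pause. Norovirus-like particles can bind a sugar on albumin and miss it on polyacrylamide, and in a few experiments they bind weakly at 4°C to sugars that are negative at 37°C. That matters when I am screening candidates and want to say that a glycan goes unrecognized.

But these particles bind this very conjugate at this temperature, and the untouched aliquot shows it on the same plate. If the carrier hid the sugar, it would hide it from that aliquot too. The same goes for a reagent that coated poorly, had degraded, was underloaded or carried too short a core. A normal reference signal rules out all of these as the reason for the blank. The only thing that differs between my samples is the freezing and thawing, and activity in this assay is exactly what I was asked about.

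So the ordinary procedure will do.

1. I will coat a high-binding plate with 1 μg of the conjugate per well in 100 mM carbonate, pH 9.6, overnight at 37°C, humidified.
2. I will block with 5% milk in PBS/0.05% Tween 20.
3. I will add each aliquot at 10 μg/ml, followed by primary antibody and then peroxidase-linked secondary, all in blocker. Blocking and each incubation get 1 hour at 37°C, with three PBS/Tween washes between steps.
4. I will develop with TMB, stop with 1 N phosphoric acid and read at 450 nm.
5. I will subtract background and express each signal as a percentage of the untouched aliquot's signal.

I am going ahead with one conjugate at 37°C. I will report a blank at six cycles as loss of assay activity, and set our handling limit at the highest tested number of cycles that preserves the normal signal.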